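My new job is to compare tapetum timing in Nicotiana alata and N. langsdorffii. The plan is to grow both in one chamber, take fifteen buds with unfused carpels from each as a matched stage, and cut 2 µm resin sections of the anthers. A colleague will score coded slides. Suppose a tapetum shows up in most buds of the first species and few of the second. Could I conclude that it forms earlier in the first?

People will ask about observer bias, but the slides are coded.

I'm less sure about the word "matched". Two specimens sharing a trait are only as close in development as that trait is brief. If it lasts for days, another organ can pass a milestone in the meantime, and the fraction past that milestone depends on where in the interval I happen to sample.

Open carpels are my interval, and the tapetum is my milestone. If I tend to pick older buds from one species, it will look precocious. It would also look precocious if its carpels merely closed later. I could announce a shift in anther timing where there is none.

I don't know the overlap in either species. In their relative, Xanthi tobacco, the inner tapetum is present about two days before fusion under short days, so unfused carpels cannot identify an anther stage. That is reason enough to withhold the conclusion and check.

I'll section whole buds across a wider range, giving fusion, inner tapetum and outer tapetum their own columns beside pistil length. Because the species differ in flower size, I also want ages. Daily corolla measurements on separate plants will give the intervals between successive flowers, averaged by position, from which I can count back to each bud, provided successive flowers grow at similar exponential rates. I'll call the tapetum earlier only if it appears sooner after carpel initiation on that scale.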